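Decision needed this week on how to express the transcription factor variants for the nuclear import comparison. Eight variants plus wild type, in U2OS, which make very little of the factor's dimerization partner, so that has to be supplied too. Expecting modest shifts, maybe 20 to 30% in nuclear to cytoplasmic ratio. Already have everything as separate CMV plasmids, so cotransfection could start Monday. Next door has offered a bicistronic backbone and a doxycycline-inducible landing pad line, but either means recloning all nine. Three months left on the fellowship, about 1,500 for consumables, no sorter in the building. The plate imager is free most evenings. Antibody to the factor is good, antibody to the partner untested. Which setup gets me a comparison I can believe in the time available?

I'd reclone into the bicistronic backbone and transfect transiently, piloting with your existing plasmids meanwhile. Variable partner supply could swamp a 20 to 30% shift, and linking the genes reduces that variation. Nine landing pad lines without a sorter could consume most of your time.

1. On Monday, cotransfect wild type at factor to partner ratios of 1:1, 1:3 and 3:1, plus each alone, using about 100 ng total DNA per well of a 96-well plate. This shows how much the ratio matters and tests the partner antibody.
2. Clone and sequence all nine in weeks one to three, which should fit your budget. Check the linker first, because an IRES underexpresses the downstream gene, while 2A leaves extra residues and needs a blot to confirm separation.
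3. In weeks four to eight, run three or four independent transfections, with triplicate wells and wild type on every plate. Fix at 24 hours and image several hundred positive cells per variant, including an import-defective control if available.
4. Compare nuclear to cytoplasmic ratios within one expression window, treating each transfection as a replicate.

If localization plateaus with excess partner in the pilot, cotransfection at that ratio is defensible, and it's your fallback if cloning stalls at week four. Choose the landing pad only if it's already in U2OS with working drug selection and even dim transient cells saturate import.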